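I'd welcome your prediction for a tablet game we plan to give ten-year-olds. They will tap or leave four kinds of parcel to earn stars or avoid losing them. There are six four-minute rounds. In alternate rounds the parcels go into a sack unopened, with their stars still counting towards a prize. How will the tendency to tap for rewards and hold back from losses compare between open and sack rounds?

Your sack rounds ask for decisions whose results stay out of sight, about objects that have already become attractive or threatening. Under those conditions a player may feel that choices matter less and go with the object's pull, or may just play safe. Neither possibility means the pull will fade.

In young adults on a similar task, hiding outcomes increases this measured Pavlovian bias by around 40%, chiefly through fewer responses to loss cues, while overall accuracy improves a little. I can only suspect the same in children. If it holds, they will leave more threatening parcels alone, rightly or wrongly, and their better totals could persuade you that they had overcome the bias.

Make a larger bias in sack rounds your tentative prediction. To test it, score tap-to-earn, tap-to-avoid, leave-to-earn and leave-to-avoid separately in each round, and allow for round number. You should see tap-to-avoid worsen and leave-to-avoid improve, with little change for earning parcels. Ask the children after each round how much control they felt, since those four scores alone won't tell helplessness from carefulness.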